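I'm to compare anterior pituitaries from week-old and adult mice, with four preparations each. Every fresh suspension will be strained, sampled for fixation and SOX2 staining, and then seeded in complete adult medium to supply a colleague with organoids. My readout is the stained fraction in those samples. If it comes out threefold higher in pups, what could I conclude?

Two ages and a recipe designed for one: that arrangement usually makes me distrust a comparison, since the group further from its ideal conditions looks weaker than it is. Adult medium suppresses neonatal organoid formation. If I were comparing organoid counts, I'd also grow both ages in a medium pared down to RSPO1, EGF, p38 inhibitor and cholera toxin.

But the medium can only influence cells that encounter it, and mine are fixed before seeding. Nothing that happens in the domes can reach my measurement.

I'll stain and count as planned. A consistent threefold difference would mean that SOX2-positive cells are about three times as frequent in the neonatal suspensions.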